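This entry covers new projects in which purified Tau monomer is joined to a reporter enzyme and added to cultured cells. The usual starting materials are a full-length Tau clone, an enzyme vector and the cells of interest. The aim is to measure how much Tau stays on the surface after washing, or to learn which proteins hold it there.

1. Fuse the enzyme to Tau's C-terminus by default. At the N-terminus, APEX2 can destroy binding although the repeats remain, probably by blocking a nearby binding region.
2. Prepare the reverse orientation and free enzyme too, because this effect has not been tested widely.
3. Titrate all three on cells at equal molarity around 200 nM, then wash cold. Subtract the free enzyme signal to remove background sticking.
4. Continue only with a fusion whose net binding increases with dose, since a blocked probe mimics a missing receptor.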